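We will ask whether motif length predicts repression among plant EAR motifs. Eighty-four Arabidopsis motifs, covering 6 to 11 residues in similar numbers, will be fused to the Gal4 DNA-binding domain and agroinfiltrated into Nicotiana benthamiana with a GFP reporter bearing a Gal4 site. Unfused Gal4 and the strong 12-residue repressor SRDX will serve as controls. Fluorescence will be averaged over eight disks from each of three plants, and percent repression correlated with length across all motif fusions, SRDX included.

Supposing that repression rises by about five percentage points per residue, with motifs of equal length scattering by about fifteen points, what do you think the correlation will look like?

The expected correlation follows from comparing the spread caused by length with the scatter at each length. Lengths distributed evenly from 6 to 11 have a standard deviation of about 1.7 residues, so five points per residue contributes about 8.5 points of variation. Taking the fifteen-point scatter as a standard deviation gives a total of about 17 points and a correlation near 0.49.

SRDX deserves a check because it is both the longest motif and a known strong repressor, so it could tilt the line. However, it is one point among 85 and lies only one residue beyond a well-populated group. Even if it sat 30 points above the trend, it would raise the correlation by only about 0.03. It could dominate a handful of motifs, but it cannot create this relationship among 84.

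The materials also do more than their intended jobs. Bound Gal4 may itself hinder transcription, Agrobacterium provokes defence responses, and infiltration and disk cutting can add wound autofluorescence. These effects are shared with the unfused Gal4 control and have no evident reason to track motif length. Background fluorescence would compress percent repression, but a uniform compression leaves the correlation unchanged. Differences between leaves matter only if they add substantially to the stated scatter. For example, ten further points of independent noise would lower the correlation only to about 0.43.

The result should be a clear, moderate positive correlation of about 0.5, with length explaining roughly a quarter of the variance. Sampling could plausibly place it between about 0.3 and 0.65, and it will very probably be statistically significant. The plot will show a broad, rising cloud, with 11-residue motifs averaging about 25 points more repression than 6-residue motifs and considerable overlap between neighbouring lengths. Removing SRDX should leave that picture essentially unchanged.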